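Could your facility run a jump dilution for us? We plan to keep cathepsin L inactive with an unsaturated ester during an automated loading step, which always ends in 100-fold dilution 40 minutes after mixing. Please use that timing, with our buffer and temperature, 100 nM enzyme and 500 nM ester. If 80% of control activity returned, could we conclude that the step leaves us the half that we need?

One early test can miss an outcome that develops slowly. Rats scored early in nicotine training, for example, may be written off although they later learn which lever delivers it. Similarly, mild esters can release cathepsin L after an hour yet inactivate it by twelve, so calling one reversible takes both times, with controls aged to match.

That matters when the conclusion reaches beyond the exposure tested. Your process stops at 40 minutes, exactly as our assay will, so any inactivation that affects you is already counted. Yes, that result would answer your question. We'll run the single incubation beside a vehicle control and report the activity recovered after 40 minutes' exposure.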